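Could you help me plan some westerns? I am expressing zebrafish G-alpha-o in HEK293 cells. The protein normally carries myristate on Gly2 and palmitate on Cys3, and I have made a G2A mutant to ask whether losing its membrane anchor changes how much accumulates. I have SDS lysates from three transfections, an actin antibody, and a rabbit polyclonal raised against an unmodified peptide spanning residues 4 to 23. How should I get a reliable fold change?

Ordinarily you would divide each band by actin and compare, but that assumes your serum binds both forms equally. A serum against a bare N-terminal peptide can almost completely miss the myristoylated form. Your wild-type band could be faint or absent at equal abundance, making the mutant appear to accumulate.

Neither SDS, a polyclonal response nor an immunogen starting beyond Gly2 guarantees protection. The antibodies may favor one epitope that the lipid hides. That mechanism is untested, and the evidence for the effect is narrow, so test your own serum.

1. Obtain a reference antibody against a distant part of the protein, and check the background in untransfected cells. Take your fold change from this antibody, normalized for loading. This matters most.
2. Prepare enriched wild-type and G2A proteins as modified and unmodified standards.
3. Verify myristoylation by tritiated myristate labeling or intact mass. Myristate adds 210 Da, and the spectrum also helps you judge whether modification is complete.
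4. Blot serial dilutions of each standard with both antibodies. A strong reference band with little peptide signal indicates masking.
5. Include a Cys3 mutant and the Gly2/Cys3 double mutant. G2A usually loses both lipids, so these help separate the effects of myristate, palmitate and the substitution.
6. Using signals in the linear range, divide peptide by reference and scale the unmodified standard to one. Call the result r for the fully myristoylated standard and R for a sample.
7. If r is close to one, either antibody measures total protein. If it is close to zero, reserve the serum for the unmyristoylated pool. You can estimate that fraction as (R − r)/(1 − r), but this assumes additive signals, so check it with known mixtures.

Never take an empty lane as evidence of myristoylation unless the reference shows that the protein is there.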